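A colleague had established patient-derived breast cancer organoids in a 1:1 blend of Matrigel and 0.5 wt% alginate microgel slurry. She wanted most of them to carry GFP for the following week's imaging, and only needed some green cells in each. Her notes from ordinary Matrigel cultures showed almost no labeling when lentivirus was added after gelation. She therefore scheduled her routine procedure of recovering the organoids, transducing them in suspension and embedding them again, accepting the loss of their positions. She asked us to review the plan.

Recovery is probably unnecessary. Her notes describe pure Matrigel, but this microgel blend largely removes its barrier to lentiviral labeling, whatever bulk alginate's pore size might suggest. She should add vector to the medium over the intact gel and expect roughly 80–90% of organoids to become positive. Because that expectation has narrow support, she should first test dose and exposure in spare wells, with pure Matrigel, suspension and vector-free controls. After a few days, she can score positive organoids and check that each contains enough green cells for imaging.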